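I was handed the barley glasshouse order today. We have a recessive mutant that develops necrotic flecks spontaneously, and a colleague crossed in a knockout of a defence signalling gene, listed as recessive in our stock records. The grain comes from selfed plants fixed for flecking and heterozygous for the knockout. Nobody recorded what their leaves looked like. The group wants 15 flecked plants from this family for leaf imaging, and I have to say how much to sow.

I should plan for 94 established plants, plus a germination allowance, unless I can first show that heterozygotes fleck. The word "recessive" in our records describes another trait in another background. Arabidopsis sid2 is normally recessive too, yet one copy prevents atips1 lesions. That proves nothing about barley, but it means I need to look.

The flecked fraction is p = a/4 + b/2 + c/4, where a, b and c are the flecking frequencies with zero, one and two knockout alleles. Heterozygotes make up half the family, so b matters most. With complete suppression in homozygotes, p is 0.75 if heterozygotes fleck and 0.25 if they do not.

Taking the cautious value and requiring Np − 2√(Np(1−p)) ≥ 15 gives N = 94, for roughly 97.5% confidence. The obvious twenty plants might give me only five.

If time permits, I will first grow genotyped heterozygotes beside the flecking mutant at the same age and lighting. Either way, I will test the family's counts against 3:1 and 1:3 and genotype both classes before labelling anything a double mutant.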